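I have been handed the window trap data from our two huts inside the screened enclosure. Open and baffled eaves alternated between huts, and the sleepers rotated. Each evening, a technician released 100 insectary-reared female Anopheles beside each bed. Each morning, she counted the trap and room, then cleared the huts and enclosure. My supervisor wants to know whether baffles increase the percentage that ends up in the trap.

My first question is what could move this percentage apart from trapping. With wild mosquitoes, baffles may hinder entry as well as exit. The room count can then shrink and lift the trap's share although the trap gains nothing. Reports on that are mixed, and anyone working in field huts should check their own trap and room counts for it.

Here, though, 100 females started beside the bed every night. None had to get in past a baffle, so restricted entry cannot explain a difference. I can go ahead with the ordinary recapture analysis.

First, I will make one row per release, giving the date, hut, sleeper, eave setting, number trapped and number found in the room. Whatever remains of the 100 goes down as not recovered indoors.

Second, I will calculate the proportion trapped as the trap count divided by the number released, and plot it by night for each eave setting. With that fixed denominator, a higher percentage means more mosquitoes in the trap.

Third, I will fit a binomial model of trapped versus not trapped, with eave setting as the predictor, allowing for hut, sleeper and date. Females released together experience the same conditions, so I will also allow for extra variation between releases.

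Fourth, I will report the percentage trapped under each setting and the difference between them, with its confidence interval.

If the baffled percentage is clearly higher, I will write that baffles increased trap capture among mosquitoes already indoors, and that redirection of would-be escapees is a reasonable explanation. If it is clearly lower, I will report reduced capture. If the interval spans zero, I will say that no difference was demonstrated and state how large a gain remains possible. The methods paragraph will specify that these were colony females released indoors.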